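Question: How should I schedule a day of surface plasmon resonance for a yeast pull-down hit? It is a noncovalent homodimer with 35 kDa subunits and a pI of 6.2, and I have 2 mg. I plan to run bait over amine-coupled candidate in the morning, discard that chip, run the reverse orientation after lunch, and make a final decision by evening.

Best answer: Both sessions use the candidate in one assembled state, whereas lysate may have offered loose subunits. When preparation makes a recognition site unavailable, every test on that preparation misses it. Mosquito guts full of malaria parasites can look empty to one antibody after fixation, probably because its site is altered.

Your obstacle would be the other subunit. If the bait needs the face between the two, both runs will be blank and you'll reject a true hit. That seems to happen with one known pair, so for your yeast protein it is only a suspicion.

Run the reverse orientation first, and reserve the afternoon for the candidate chip. Couple lightly, note the immobilized signal, and inject bait. If neither orientation binds, split the dimer with a 30–60 second pulse of 10 mM glycine, trying pH 3 and working toward 2. Check in running buffer that the signal has halved, then reinject bait and an unrelated control protein. Without that halving, record another blank as unresolved.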